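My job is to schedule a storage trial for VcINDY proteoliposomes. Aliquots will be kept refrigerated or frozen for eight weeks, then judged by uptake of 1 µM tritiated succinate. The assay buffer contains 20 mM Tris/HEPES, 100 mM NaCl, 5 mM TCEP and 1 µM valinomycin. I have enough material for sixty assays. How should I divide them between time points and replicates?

Any schedule assumes a starting signal that can decline, and I see a protective additive present in every tube at five thousand times the substrate concentration. With that numerical advantage, even a feeble interaction can govern an assay, and an ingredient that never varies never draws attention. Plant microscopists meet this when a salty buffer makes certain antibodies label faintly, probably by weakening their binding, so that the target seems scarce.

My abundant ingredient is TCEP, whose three flexible arms each end in a carboxylate, the very group this transporter recognises in succinate. I should expect counts near background even on day zero. I might blame both storage conditions for killing healthy protein, and extra replicates would only measure the blank more precisely.

Bulky as it looks, TCEP at 5 mM abolishes VcINDY uptake, probably through direct binding, although acidification could contribute. Neither 0.5 mM TCEP nor 5 mM β-mercaptoethanol inhibits. I will omit reductant if it is unnecessary and otherwise use β-mercaptoethanol. Before storing anything, I will compare the revised buffer with additive-free buffer and protein-free liposomes, matching final pH, sodium and potassium. Once I have confirmed that the initial rate is not reduced, I will use the scatter in that pilot to allocate the remaining assays.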